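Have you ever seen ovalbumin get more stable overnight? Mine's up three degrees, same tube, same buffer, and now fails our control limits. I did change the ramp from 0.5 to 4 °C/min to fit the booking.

The faster ramp is almost certainly responsible, and your ovalbumin is probably fine. It unfolds irreversibly, so its apparent Tm depends on how long it spends at each temperature. Heating eight times faster lets it get hotter before half has unfolded, and three degrees is a very reasonable shift for that change. The sample may also lag behind the temperature sensor, especially in a cuvette, which pushes the reading the same way.

To confirm it and get your control passing:

1. Rerun unheated material from the same tube at 0.5 °C/min, at the same concentration. If time is tight, scanning from 60 to 90 °C takes an hour and should show whether the Tm comes back, though use the full method for a formal control result.
2. Include a fresh aliquot if you have a spare position. If both return to the usual value, it was the ramp.
3. If both remain high, check that the analysis settings are unchanged, then check the temperature calibration. If only the old tube is high, check its pH and replace it.

Ovalbumin does have a more stable form, S-ovalbumin, but making it takes alkaline conditions with warmth or long storage. A night in the fridge near neutral pH won't do it.

Any samples from the fast run are also affected to an unknown degree. Don't subtract three degrees from them, because each protein has its own dependence on scan rate. They may still serve as a rough comparison within that run, but repeat anything you need to compare with earlier data. Record the control failure as a method change and keep the existing limits.

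If short bookings are going to be routine, narrowing the temperature range at the original rate is the simplest solution, provided you keep a baseline on both sides of each transition. Otherwise, adopt a faster ramp permanently and establish separate control limits from repeated runs over several days.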